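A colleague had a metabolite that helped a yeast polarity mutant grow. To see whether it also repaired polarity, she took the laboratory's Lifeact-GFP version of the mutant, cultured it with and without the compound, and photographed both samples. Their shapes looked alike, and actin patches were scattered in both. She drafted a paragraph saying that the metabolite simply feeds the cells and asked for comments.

That conclusion has to wait for images of cells without the reporter. Lifeact changes actin turnover and may have partly repaired shape in both samples, shrinking any treatment difference. Scattered patches do not clear it, since shape can improve while patches stay dispersed. Such masking has little evidence behind it so far, but she can test it directly.

She should grow tagged and untagged mutant and wild type, with and without metabolite, confirm the growth benefit in those cultures, and measure width at calcofluor-stained septa. Within each replicate, she should take untreated minus treated width, then subtract the tagged value from the untagged value and put a confidence interval on the average. If the tag changes starting width or response, the untagged cells provide the answer.

Her claim about feeding needs its own test. After deletion of an enzyme that degrades the metabolite, a nutrient should be needed at higher doses, whereas an active intact molecule may work better and reveal a shape response. Untreated double mutants are essential, because the deletion itself may improve shape.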